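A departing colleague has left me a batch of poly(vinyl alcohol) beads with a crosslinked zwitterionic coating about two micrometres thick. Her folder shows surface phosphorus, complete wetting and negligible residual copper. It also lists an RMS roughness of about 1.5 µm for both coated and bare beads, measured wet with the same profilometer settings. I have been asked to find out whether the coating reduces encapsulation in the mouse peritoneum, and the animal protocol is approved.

The essential step is to implant these beads alongside bare controls, in separate animals, and measure the tissue response directly. I will randomize the mice, match bead size and implantation time, and have the sections scored blind for capsule frequency, thickness and collagen per area.

I did pause over the thickness and the complete wetting. That combination is a warning when unrestricted brush growth has left a gel several times rougher than it started, because such a surface can provoke more fibrosis than no coating. In that case I would remake the batch with sacrificial initiator to keep the chains near ten units.

But her profilometry shows that coating left these beads just as smooth as the bare ones, under matching conditions. The roughening that would worry me is absent, and thickness alone is no reason to discard them. I can read the wetting simply as a hydrophilic surface. Whether a smooth, thick coating prevents capsules is still an open question, and the planned experiment addresses it. I will book the surgery with the batch as it is.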